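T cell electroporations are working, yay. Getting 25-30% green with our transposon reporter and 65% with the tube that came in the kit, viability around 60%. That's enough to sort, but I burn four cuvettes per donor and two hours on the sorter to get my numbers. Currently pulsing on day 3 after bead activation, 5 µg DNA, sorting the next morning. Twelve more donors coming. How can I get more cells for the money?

Your biggest saving is probably to expand the cells first and sort about a week after pulsing. Next-morning GFP comes largely from unintegrated plasmid, so you are paying to sort fragile cells, many of which will go dark. Don't chase the kit's 65%, since that control is a small, very bright plasmid.

I'd test these on one donor, then fix the protocol for the rest:

1. Load more cells per cuvette. A 100 µL cuvette usually takes 5 to 10 million, but check your kit's range.
2. Compare day 2 with day 3 after activation, removing the beads before pulsing.
3. Try 2.5 against 5 µg DNA, since less often leaves more survivors. If the transposase is on a plasmid, switching to mRNA lowers toxicity further.
4. Move cells promptly into warm medium, then keep them near 1 million per mL with 50 to 100 IU/mL IL-2.
5. Sort on day 7 to 10, filtered and at 10 to 20 million per mL. To cut sorter time, collect fewer cells and expand them afterward.

Choose by live green cells per cuvette at day 7 to 10, with a no-transposase control to show leftover transient signal.

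If your assay needs cells the next day, keep the first three changes and use yield mode if purity allows. If you can alter the construct, a truncated NGFR marker lets magnetic selection replace the sorter.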